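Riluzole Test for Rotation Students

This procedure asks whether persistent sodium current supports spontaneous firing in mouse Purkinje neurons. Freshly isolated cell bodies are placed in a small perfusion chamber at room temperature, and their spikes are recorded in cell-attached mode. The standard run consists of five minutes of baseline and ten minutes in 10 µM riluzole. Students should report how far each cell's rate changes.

Exposure needs special attention when neurons lie deep in thick, cool slices, where riluzole block may remain incomplete after an hour and continued firing can mislead. Isolated cell bodies meet the drug as soon as the chamber exchanges, so use the standard run.

1. Record five minutes of steady firing, because a drifting baseline makes later changes hard to interpret.
2. Perfuse riluzole for ten minutes. No extra allowance for penetration is needed, since no tissue covers the cells.
3. Divide the rate in the last two minutes by the baseline rate, so that fast and slow cells can be compared. Score values at or below 0.20 as inhibited.
4. Examine the seal and spike shape, because losing a cell can look like silencing it.
5. Give other cells vehicle for ten minutes, because isolated neurons can run down without any drug.
6. Describe inhibition as consistent with a need for persistent sodium current. Riluzole also acts on other channels, so this test alone cannot establish the mechanism.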